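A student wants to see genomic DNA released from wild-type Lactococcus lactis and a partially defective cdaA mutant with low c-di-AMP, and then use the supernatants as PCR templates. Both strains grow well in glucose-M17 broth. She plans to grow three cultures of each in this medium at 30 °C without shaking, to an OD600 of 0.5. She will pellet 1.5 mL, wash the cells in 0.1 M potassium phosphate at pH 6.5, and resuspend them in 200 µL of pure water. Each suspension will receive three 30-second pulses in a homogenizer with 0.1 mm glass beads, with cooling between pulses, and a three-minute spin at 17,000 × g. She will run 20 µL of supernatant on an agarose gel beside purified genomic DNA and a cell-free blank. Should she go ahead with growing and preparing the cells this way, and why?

Low c-di-AMP gives us a reason to think about osmotic stress. This messenger restrains the uptake of potassium and compatible solutes, so a partially defective cdaA mutant may have higher internal pressure and burst more readily than the wild type. For this student, what matters is whether that could cost her the DNA.

The first opportunity is during growth, since a rich medium supplies solutes that such a mutant can overaccumulate. However, both strains grow well in glucose-M17, so there is little reason to alter the broth. Static culture at 30 °C suits Lactococcus, and harvesting at an OD600 of 0.5 should precede heavy acidification and stationary phase autolysis.

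The wash deserves a closer look, because any DNA released there is poured away. Yet 0.1 M potassium phosphate provides a little over 200 milliosmoles per litre, and the cells still have their walls, so extensive lysis is unlikely. Pure water is a sharper shock and might burst some mutant cells. By then, though, they are in the liquid she will keep, and she is about to break them deliberately. Bead beating would obscure a comparison of spontaneous lysis, but she only wants to see DNA and amplify it.

Will there be enough? Her pellet should contain a few hundred million cells, each with at least one chromosome weighing about 2.6 femtograms. That amounts to roughly a microgram of DNA. Loading a tenth should put tens of nanograms in the lane even with incomplete breakage, enough for an ordinary gel stain. The beads will shear it, so she may see a smear below the purified DNA, with RNA farther down. The fragments should still be longer than a routine PCR target. Meanwhile, washing removes inhibitors from the broth, resuspending in water dilutes the leftover phosphate, and the spin clears debris while leaving DNA in solution.

The preparation is very likely to give usable template from both strains. She should go ahead as planned.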